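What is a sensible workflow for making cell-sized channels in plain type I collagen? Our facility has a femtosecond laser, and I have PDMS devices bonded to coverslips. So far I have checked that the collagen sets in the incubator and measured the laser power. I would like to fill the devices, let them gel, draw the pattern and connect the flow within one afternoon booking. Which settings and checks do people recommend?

The single afternoon is what needs changing, because it puts newly set collagen under the laser. Cell-sized lumens form when a cavitation bubble pushes the gel apart, and the gel must hold that opening afterwards. Fresh collagen tends to close as the bubble collapses, probably because its network is incompletely crosslinked. You could lose the whole pattern despite seeing it clearly during writing. Spread the job over two days.

1. Treat the glass and PDMS with aminosilane, followed by glutaraldehyde, so the collagen stays attached.

2. Cast it, set it thermally, and leave it hydrated for about 24 hours. This is the step that matters most.

3. Calibrate on equally old gel. Try 800 nm at 1.2–1.4 W through a 40×, 0.8 NA water objective. With fixed optics, dose is proportional to power divided by scan speed. Look for your own cavitation threshold, using 2 × 10⁵ J/cm² as a rough guide. Expect tracks of a micron or less below it and lumens of around 8–10 µm above it. Repeat for each layer, as horizontal channels narrow with depth over 50–200 µm.

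4. Write your pattern and wait out the bubbles, which last from tens of seconds to two hours.

5. Measure cross-sections by confocal reflectance and check continuity with fluorescent beads of about 0.5 µm before adding cells, which would obstruct them. If channels have shut, check gel age before suspecting clogs or increasing pressure.

6. For single-file cells, begin near 8 µm and adjust by cell type. Smaller lumens impede entry, while 12 µm ones connect better but let several cells in together.

Support for the one-day wait is qualitative and limited to 4 mg/ml rat-tail collagen, and the minimum is unknown. For other materials, much wider channels or a shorter wait, write identical patterns at several gel ages and take the earliest that reliably stays open and passes beads once the gas has gone.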